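If I did cryo-electron microscopy, I'd assume that the stronger the repeat signal from motors on a microtubule, the fuller the coating. Today's reading says otherwise. The signal needs motors to sit in register, so a floppy mutant can cover the filament and seem scarce. Its density in averaged images is a better guide.

Then there's Theileria, a parasite that drives white blood cells to proliferate. Screening drugs by host survival seems sensible, yet some compounds cut parasite numbers while the host carries on, possibly because enough parasites remain. One has to count parasite nuclei. In each case the convenient signal depends on something beyond the thing being sought.

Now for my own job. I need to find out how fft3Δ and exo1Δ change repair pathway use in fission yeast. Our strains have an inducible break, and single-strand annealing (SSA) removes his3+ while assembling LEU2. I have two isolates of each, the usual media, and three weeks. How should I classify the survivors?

Replica plating is tempting, but it too would lose any true event that doesn't clear a further step. The SSA junction is my bound motor or depleted parasite, and growth without leucine is my repeat signal or dying host. In fft3Δ, and perhaps in exo1Δ too, His− Leu− colonies can hold the SSA product, so calling them end joining could invent a pathway switch. Unlike the wobbling motor, this has no known explanation, and I can't count on longer incubation to cure it.

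I'll use replicas only to sort colonies, leaving double negatives unassigned. From the nonselective plates I'll sequence 20 per strain, with parental and Leu+ controls. If a fraction f carries the product, SSA among survivors is (His− Leu+ colonies + f × double negatives) / all colonies, corrected for uninduced background. For timing, I'll measure the rebuilt junction by qPCR, normalize to each strain's 24-hour value, and read it beside a cutting curve.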